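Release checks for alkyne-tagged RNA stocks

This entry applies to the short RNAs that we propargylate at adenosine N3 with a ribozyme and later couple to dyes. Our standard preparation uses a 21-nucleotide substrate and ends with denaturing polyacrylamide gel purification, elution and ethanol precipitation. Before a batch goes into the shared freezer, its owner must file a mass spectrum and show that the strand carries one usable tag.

1. Enter unmodified mass +28.03 Da as the expected value for the finished stock. The N3 adduct is attacked by water at C2, opens to a formamide and then loses the formyl group. This yields a stable aminoimidazole, and appears to run essentially to completion during gel purification. A target based on plain propargylation is 10 Da too heavy, and one based on the formamide is 28 Da too heavy.

2. List the earlier forms beside it, so that you can recognise them. They are +38.02 Da for the closed ring and +56.03 Da for the formamide. For another group adding Δ, use Δ, Δ + 18.01 and Δ − 9.98. Methyl and allyl batches may contain all three, because they convert incompletely.

3. Submit untreated substrate, an aliquot taken straight after the reaction, and the finished stock. A move from +38 to +28 Da ties the final peak to your adduct. Do not log it as two methyl groups, a formylation or a broken alkyne.

4. Couple a little stock to biotin azide using copper catalysis, and run it on a gel beside unclicked RNA. A slower band shows that the tag works, as it should in the +28 Da product.

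5. If identity remains unclear, digest to nucleosides and acquire positive-mode LC-MS data. Extract m/z 296.13 for the final product, 324.13 for the formamide and 306.12 for the closed-ring adduct. Never fail a batch on the 260 nm trace. The product seems to be a weak absorber and can overlap guanosine, so reduced adenosine may be the only sign.

6. If 306.12 remains, compare its retention with N1, N6 and 2′-O standards, since these stable isomers share that mass.

7. Treat analogues separately, because they behave differently. Both 1-deazaadenosine and 7-deazaadenosine remain at +38 Da, and the former also depurinates. Deoxyadenosine gives an additional product consistent with an abasic site.

8. Record any change of workup, and assign those batches from whichever forms appear. The mechanism is inferred from short RNAs, and neither its speed nor the step that causes it is known.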